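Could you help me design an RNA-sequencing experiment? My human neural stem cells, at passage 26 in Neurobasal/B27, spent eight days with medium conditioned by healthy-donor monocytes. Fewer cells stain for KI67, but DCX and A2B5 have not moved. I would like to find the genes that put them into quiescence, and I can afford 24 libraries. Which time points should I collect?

First repeat the staining with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27. Run Neurobasal/B27 beside it, using the same conditioned batch, matched cell-free controls and a known differentiation inducer.

Quiescence is not yet established. Your medium can suppress the differentiation response while letting proliferation drop, and passage 26 cells may have lost their glial response. You could spend every library describing a peculiarity of those conditions. This behaviour is documented in only one line, so check yours, then choose sequencing times in whichever conditions prove responsive.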